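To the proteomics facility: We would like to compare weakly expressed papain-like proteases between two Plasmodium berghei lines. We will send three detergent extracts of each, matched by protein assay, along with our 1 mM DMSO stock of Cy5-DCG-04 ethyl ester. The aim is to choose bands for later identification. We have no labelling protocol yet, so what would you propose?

Thank you for the details. Unequal loading is the usual worry in a comparison of lines, but your matched extracts deal with it.

We would look instead at the change of setting for the reagent. A molecule modified to pass through membranes often relies on the cell to undo the modification. Outside the cell, that conversion may be inefficient, and the unconverted molecule need not choose its partners equally well.

Your extracts may thus leave much of the probe esterified. When proteases are scarce, most bands labelled by that form can be nonspecific. A real difference between your lines could be hidden under background common to both, or you could spend identification time on irrelevant proteins.

We propose hydrolysing the probe to the free acid before it meets your samples. This can improve specificity, probably because the freed carboxylate helps orient it in the active site. The evidence is qualitative, so we cannot promise a particular gain.

On the day, we will hold the probe at 100 µM in 10 mM NaOH and 10% DMSO for one hour. We will then label at 1 µM for an hour at pH 5.5 with DTT. Please include extra extract for a pilot gel of acid and ester, each with and without 10 µM ALLN. The acid should preserve the ALLN-sensitive bands while weakening the others, and only sensitive bands will go on your shortlist.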